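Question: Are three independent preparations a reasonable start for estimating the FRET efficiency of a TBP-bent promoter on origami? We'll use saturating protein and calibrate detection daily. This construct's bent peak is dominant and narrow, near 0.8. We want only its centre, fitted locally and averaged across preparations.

Best answer: Detector drift is the obvious concern, and daily calibration covers it.

Less obviously, you have a reagent and a mounting structure in one tube, and such pairs can make signals of their own that replication never averages away. Protein with origami can add unexplained events around 0.4–0.5. Anyone counting bent molecules or proposing an intermediate needs a free-duplex comparison before deciding whether to fit those as fixed background.

To mislead, however, those events must enter the quantity reported. Yours is the position of a narrow peak far above them. They may well be present and reduce its share of the histogram, but they won't appreciably move a local fit near 0.8. Go ahead with three preparations, and report the mean centre and its spread.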